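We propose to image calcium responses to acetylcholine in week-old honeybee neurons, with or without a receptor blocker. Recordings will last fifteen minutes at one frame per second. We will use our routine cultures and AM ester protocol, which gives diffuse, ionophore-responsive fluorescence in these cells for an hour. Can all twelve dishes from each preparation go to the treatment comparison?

Committing every dish assumes that the reporter sits where it can sense its target. When cells hold a reporter elsewhere, real activity is understated and replication merely repeats the error. Cultured migratory locust neurons do this by sequestering and expelling several common AM dyes, which is why work on them should start with Cal-520 AM and an ionophore test.

That failure requires dye to leave the cytosol before the recording ends. Yours remains evenly distributed and responsive, in the very cells you will use, for four times the planned duration.

Keep your dye and commit all twelve dishes. Assign six at random to blocker and six to vehicle, alternate them through the day, and treat independent culture preparations as your replicates.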